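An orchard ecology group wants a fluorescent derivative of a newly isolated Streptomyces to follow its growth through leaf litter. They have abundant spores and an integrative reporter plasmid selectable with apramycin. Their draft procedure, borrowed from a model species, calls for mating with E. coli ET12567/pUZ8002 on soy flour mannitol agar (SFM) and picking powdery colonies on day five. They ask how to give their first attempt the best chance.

**Which addition matters most?**

They should mate on casein starch agar as well as SFM, supplementing each with 10 mM MgCl₂. The recipe per liter is 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7. Medium can make the difference between many exconjugants and none, even when growth looks normal. How commonly this happens is unknown, so they must compare counts themselves.

**Is one donor enough?**

It may be, but ET12567 protects against restriction of methylated DNA, a barrier their isolate might lack. The methylating strain S17-1 can then be more than ten times as productive. They should try both donors on both agars, with plasmid-free negative controls.

**What could their picking rule miss?**

It excludes slow exconjugants and those made shiny and nonsporulating by added salts. They should incubate for a minimum of ten days and restreak odd colonies on selective medium with no magnesium or calcium supplement. True integrants give both junction PCR products and lose the empty-site product.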